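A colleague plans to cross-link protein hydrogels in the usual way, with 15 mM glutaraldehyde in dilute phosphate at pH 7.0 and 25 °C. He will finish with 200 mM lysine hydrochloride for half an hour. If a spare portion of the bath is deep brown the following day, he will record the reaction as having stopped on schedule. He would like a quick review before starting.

Tomorrow's color cannot show that today's quench was prompt. In protein-free solution under these conditions, 100–200 mM doses end up nearly equally dark, yet the salt they carry slows color development. Color forms fastest near 50 mM, and his dose is slower than even 20 mM. Whether this order holds within gels isn't established, but 50 mM is the right default. He should expect roughly a quarter of the glutaraldehyde to remain after half an hour, going by solution color, and try washing afterward. Switch to 50 mM from a pH 7.0 stock, and record the quench as part of cross-linking.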